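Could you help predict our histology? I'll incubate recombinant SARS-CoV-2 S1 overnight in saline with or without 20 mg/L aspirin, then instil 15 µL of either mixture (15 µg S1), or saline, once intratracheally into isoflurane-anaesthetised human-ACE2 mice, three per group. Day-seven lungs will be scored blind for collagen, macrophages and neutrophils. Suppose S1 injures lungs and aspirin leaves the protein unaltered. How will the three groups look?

If I imagine this ending with a false conclusion that aspirin disarmed S1, the step I would trace it to is the instillation. Free aspirin goes in with the protein, and the saline group cannot reveal a direct drug effect.

How much goes in, though? At 20 mg/L, 15 µL contains 0.3 µg, or roughly 0.012 mg/kg in a 25 g mouse. That is around a thousandth or less of an anti-inflammatory dose. The droplet starts at about 110 µM, so I can't exclude some brief local cyclooxygenase acetylation. However, some aspirin will hydrolyse overnight, and the remainder should be diluted, absorbed and cleared within minutes to hours. Lung cells replace the enzyme, and leukocytes recruited over the following days will meet essentially no drug. To change day-seven histology, that single fleeting exposure would have to block the initiation of injury, which I think is unlikely.

I also wonder whether overnight incubation could cost S1 some activity, or whether aspirin could make unbuffered saline irritating. Both protein mixtures undergo the same wait, and less than 2 nmol of weak acid should be readily buffered in the lung, so neither should separate them.

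Given that S1 injures lungs and remains unaltered, I expect the S1 and S1-plus-aspirin groups to look alike, both showing more macrophages, neutrophils and collagen than the saline group. By day seven, neutrophils may be waning and collagen deposition may be modest and patchy. Saline lungs should look close to normal, and I expect no meaningful protection from aspirin.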